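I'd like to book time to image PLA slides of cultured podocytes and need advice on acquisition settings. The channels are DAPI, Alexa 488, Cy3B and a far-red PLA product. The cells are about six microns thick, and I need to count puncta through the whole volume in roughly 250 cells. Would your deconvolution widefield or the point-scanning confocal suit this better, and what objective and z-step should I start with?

I'd book the deconvolution widefield, with a 60x or 63x 1.4 NA oil objective and 0.25 micron z-steps. PLA puncta are bright and six microns is thin enough to deconvolve well, so you'll get through 250 cells much faster and with less bleaching than on the point scanner.

1. Aim for pixels of about 100 nm, and cover roughly eight microns to leave a margin above and below the cell. That is about 33 planes per channel.

2. Acquire the far-red PLA first, followed by Cy3B, Alexa 488 and DAPI. Start at 50 to 200 ms, keeping the brightest sample below about 70% of saturation, then lock the settings for all slides.

3. Check a PLA negative control for background and a Cy3B-only sample for bleed-through into far-red. If you'll measure overlap between channels, image multicolor beads to correct the offsets.

4. Pick fields without looking at the PLA channel, and capture whole cells. Differentiated podocytes can fill a field, so 40x 1.3 NA oil with 0.3 micron steps is a good alternative if the dots are well separated.

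5. Deconvolve everything identically and count in 3D using Imaris, FISH-quant or Fiji's 3D Objects Counter, since projections merge dots that lie above one another. Check the threshold against your negative control and a few hand-counted cells.

The confocal is the better choice if haze or autofluorescence still hides puncta after deconvolution. There, use the same 1.4 NA objective, a pinhole of one Airy unit, 0.3 micron steps and sequential scanning. If dots have merged into patches, neither instrument will count them reliably, and you'll need less primary antibody or shorter amplification.

Book an hour first to take a few stacks through to final counts, then allow about two half days, depending on cells per field. Bring samples on #1.5 coverslips, with a cell outline marker in one channel if possible, as podocyte borders are hard to assign from DAPI alone.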